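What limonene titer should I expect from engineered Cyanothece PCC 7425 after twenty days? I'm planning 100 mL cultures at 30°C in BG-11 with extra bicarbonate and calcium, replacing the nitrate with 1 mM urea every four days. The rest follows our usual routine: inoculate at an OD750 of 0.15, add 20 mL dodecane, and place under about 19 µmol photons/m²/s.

Best answer: Your routine earned its reputation in a different medium. A treatment can seem inert simply because the conditions that expose its effect were missing. In mouse colon, drugs blocking the peptide substance P leave nerve firing unchanged during brief inflation but reduce it during long, strong inflation, probably because only that releases enough peptide.

For you, the seemingly inert treatment is dodecane. It does next to nothing to growth on nitrate, yet inhibits urea cultures as dilute as yours, for reasons still unknown. Nitrate's typical 0.6–1.0 mg/L would be a considerable overestimate, and part of your shortfall would be avoidable. The growth setback costs more than early trapping gains, probably because so few cells make little limonene anyway.

Grow without the overlay for 72 hours, then add the 20 mL and leave it on. Even so, budget for no more than about half the nitrate yield. Evidence on timing is thin, so for this and any later medium change, compare immediate, delayed and no overlay in triplicate. If the delayed cultures still trail the solvent-free ones, try later addition or a denser inoculum, choosing by total limonene per culture volume.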